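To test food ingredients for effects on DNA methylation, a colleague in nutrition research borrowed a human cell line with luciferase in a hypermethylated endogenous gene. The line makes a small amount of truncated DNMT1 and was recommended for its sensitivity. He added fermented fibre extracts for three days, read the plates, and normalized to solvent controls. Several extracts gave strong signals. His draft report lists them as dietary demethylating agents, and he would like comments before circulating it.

The plates establish reporter induction, but the claim of demethylation needs its own measurement. In this kind of line, inhibiting class I HDACs, EZH2 or EED can lift expression about tenfold or more with methylation untouched. The shortened DNMT1 probably maintains methylation better than it recruits repressors. This matters here because fibre fermentation often yields butyrate, an HDAC inhibitor.

Above all, he should bisulfite-sequence the reporter promoter from extract-treated and solvent-treated cells, with decitabine as a positive control. Only extracts that lower methylation belong on his list. Induction without that loss suggests chromatin-mediated derepression, which he can check by qPCR of other methylated genes and promoter ChIP for H3K27ac gain or H3K27me3 loss.

Because this sensitivity is known from just one allele in one background, he should also calibrate the borrowed line against its parent. He can titrate decitabine, mocetinostat around 300 nM and tazemetostat around 1 µM for 72 hours, dividing by each line's solvent signal. He should not assume that cells with normal DNMT1 will respond as strongly.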